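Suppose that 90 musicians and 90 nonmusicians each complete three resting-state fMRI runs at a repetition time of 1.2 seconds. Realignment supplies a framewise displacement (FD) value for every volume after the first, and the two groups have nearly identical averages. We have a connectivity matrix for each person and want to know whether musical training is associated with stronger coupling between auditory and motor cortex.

Adjust the comparison for several principal components of the FD trace's features. The reason follows from how artifacts arise.

Each movement disturbs the signal according to its size and timing. A constant 0.1 mm per frame has the same mean as 0.05 mm interrupted by a 2.55 mm jerk every fiftieth frame, yet their artifacts need not match. We therefore need the distribution: mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale.

Shuffling frames preserves all seven, so we also need timing. Add the wavelet variance fraction at 0.01–0.08 Hz, the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz, and the three Hurst persistence estimates from MATLAB's wfbmesti.

These features overlap, so average them across runs, standardize across people, and extract components. Compare the scores between groups, then fit connectivity ~ group + PC1 + … + PC5.

If five suffice, the features should no longer predict connectivity once those components are regressed out. Check with partial least squares and permutations, adding components as needed. A surviving effect could still reflect breathing or global signal differences.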